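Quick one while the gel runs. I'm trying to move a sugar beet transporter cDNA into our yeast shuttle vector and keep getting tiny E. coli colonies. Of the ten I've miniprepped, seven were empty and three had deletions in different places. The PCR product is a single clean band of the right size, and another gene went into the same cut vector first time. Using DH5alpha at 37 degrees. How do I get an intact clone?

The insert is most likely toxic to E. coli. Yeast promoters often leak in bacteria, and a little membrane protein is enough to select for empty vector and assorted deletions. Your other clone largely clears the vector prep.

Retransform whatever ligation is left, recover at 30 °C for 90 minutes, and plate at 25 to 30 °C for two to three days. If you can, use a strain that lowers the copy number of pUC-type plasmids, such as CopyCutter EPI400 or ABLE K. NEB Stable or Stbl3 is worth trying if that is what's nearby, though these help more with repeat-driven recombination, which your scattered deletions make less likely. If a lac promoter reads towards the insert, add 0.5 to 1% glucose and leave out IPTG.

Screen 20 to 30 of the smallest, latest colonies by PCR with primers flanking the insert, so deletions show up too. Grow positives straight from the plate at the same low temperature, harvest before saturation, and use 10 mL or so to make up the yield. Sequence the whole plasmid from the prep you will actually use, since full-length survivors often carry point mutations.

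In parallel, I'd bypass E. coli by gap repair in yeast. Reamplify the cDNA with 30 to 40 bases of vector homology at each end, and cotransform about 100 ng of cut vector with a three- to fivefold molar excess of insert, alongside a vector-only control. Sequence a PCR product spanning the insert from several colonies and work with those strains directly, as rescuing the plasmid into bacteria brings the problem back.

If you need a bacterial stock and cooler growth fails, move to a low-copy backbone or interrupt the coding sequence with an intron that yeast splices efficiently.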